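Dear Tomas,

To recover an energy landscape from simulations, people fit a flexible curve through the results. If they declare that sampling error is the only noise, the curve bends to follow every other discrepancy, and becomes implausibly rough.

To date a species' spread, people fit genetic differences with a model permitting one expansion. Where two occurred, it settles on whichever signal dominates, so sites sharing a history receive different dates. Both fits sacrifice an estimate to preserve an assumption.

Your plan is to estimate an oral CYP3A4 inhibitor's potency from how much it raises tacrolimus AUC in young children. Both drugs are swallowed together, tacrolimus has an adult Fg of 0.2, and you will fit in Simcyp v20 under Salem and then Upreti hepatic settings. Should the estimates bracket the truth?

Not necessarily, because both runs impose a baseline, and the fitted effect must make up any shortfall in it. Gut activity is your declared noise or permitted history. If it is too low, there is too little metabolism to block, and the inhibitor will tend to look too potent in both runs.

Version 20 attaches a maturing gut to Salem and no intestinal ontogeny to Upreti. Neither allows above-adult gut activity. Applying Upreti to both organs can improve tacrolimus predictions, but experience is limited and conflicting. Check all six pairings of the two livers with maturing, flat and Upreti guts against inhibitor-free AUCs, then report potency across those that fit.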